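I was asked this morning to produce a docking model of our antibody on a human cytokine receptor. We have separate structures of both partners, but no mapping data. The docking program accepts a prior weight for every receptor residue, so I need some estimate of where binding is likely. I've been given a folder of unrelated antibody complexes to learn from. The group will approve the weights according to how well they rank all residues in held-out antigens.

The poses will depend on those weights, so my first decision is what to compare epitopes against. My instinct is to use exposed residues, since antibodies cannot reach the core. But the weights must rank the entire protein. Summed propensities do that largely by recognising regions with surface-like composition, and filtering would strip that information from the table. I can't count on an accessibility term to put it all back.

So I'll call everything within 4 Å of antibody epitope and leave everything else, however deeply buried, in the background. With redundancy weights and pseudocounts, I get L(a) = log[p_epitope(a)/p_background(a)]. Around each residue I'll sum L with weight 1 − 0.8d/k, where d is Cα distance, tuning the cutoff k from a start near 22 Å. Then I'll blend in the negated half-sphere neighbour count, expecting only about 0.01 more AUC.

I'll check this on folds split by homology before docking. A high score will partly just mean surface, so I'll use soft restraints and ask for mutagenesis to test the final pose.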